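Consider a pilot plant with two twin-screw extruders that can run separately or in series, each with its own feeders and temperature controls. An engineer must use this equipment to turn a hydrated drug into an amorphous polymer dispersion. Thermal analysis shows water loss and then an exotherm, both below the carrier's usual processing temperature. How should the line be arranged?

An exotherm after water loss suggests that a hydrate passes through a short-lived disordered state before recrystallizing. Polymer can capture that state only if it is already fluid, so heating a premix can waste it. Melt polymer and plasticizer in the first machine. In the second, cool the melt into the dehydration range, below the exotherm, and add the hydrate separately, immediately before an intensive kneading block. Experience with this approach is narrow, so verify the gain by polarized light microscopy against anhydrous drug processed the same way.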